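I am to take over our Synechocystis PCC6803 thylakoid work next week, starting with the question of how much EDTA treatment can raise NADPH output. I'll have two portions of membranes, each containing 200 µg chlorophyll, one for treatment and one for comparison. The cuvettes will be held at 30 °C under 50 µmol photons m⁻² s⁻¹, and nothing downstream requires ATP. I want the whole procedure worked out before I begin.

The detail that matters is that these are cyanobacterial membranes in modest light. They collect much of that light through phycobilisomes, which are depleted during isolation and nearly absent after F1 is stripped with 10 mM EDTA. If I stopped there, I would see a gain of around a third. Returning the antennae roughly doubles the stripped rate, so I need purified phycobilisomes ready beforehand.

First, I'll suspend the treatment portion in 10 mL, giving 20 µg chlorophyll/mL, using 10 mM sodium phosphate at pH 7.5 with 5% sucrose, 5% betaine and 5 mM ascorbate. It gets 10 mM EDTA for one hour at 4 °C, followed by six 30-second sonications on ice at 50% duty. Two washes follow, each for an hour at 150,000 × g, with 10 mM MgCl₂ in place of EDTA. Stripping probably helps by letting protons escape through Fo.

Next comes the step I mustn't skip. I'll bring each portion to 40 mL with phycobilisomes containing 720 µg phycocyanin and 360 µg allophycocyanin, scaling down for any chlorophyll lost. That makes 18 µg and 9 µg per 5 µg chlorophyll in each milliliter, and twice as much would add nothing. The unstripped portion is included because antennae speed it up as well. Both sit in darkness for 20 minutes at room temperature, then get pelleted to remove whatever hasn't bound. They'll wait in the dark at 4 °C, since warmth and light cost activity.

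Finally, I'll record A340 at 5 µg chlorophyll/mL with 2 mM NADP⁺, 1 µM ferredoxin-NADP⁺ reductase and 10 µM ferredoxin, safely below the inhibitory 20 µM. I expect the treated portion to be about twice as fast as the control, near the control's rate with 5 µM FCCP. The benefit I report will be the ratio between the two reconstituted portions.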